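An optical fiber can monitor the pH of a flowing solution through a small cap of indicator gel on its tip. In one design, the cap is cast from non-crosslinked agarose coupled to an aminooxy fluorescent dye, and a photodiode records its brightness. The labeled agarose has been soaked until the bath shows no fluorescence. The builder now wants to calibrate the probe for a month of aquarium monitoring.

Unattached dye can persist in agarose through weeks of soaking, despite a blank bath, and its gradual escape would resemble a pH change. Before making caps, fully dissolve the polymer in DMSO, using 20 mL per 150 mg of dry agarose. Precipitate it with acetone, steep it overnight in 200 mL acetone, then rinse and dry it. Because the photodiode cannot distinguish bound from free dye, check a recast sample by fluorescence recovery after photobleaching on a confocal microscope. Calibrate only when bleached spots regain no detectable brightness, including one followed for 1–2 hours.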